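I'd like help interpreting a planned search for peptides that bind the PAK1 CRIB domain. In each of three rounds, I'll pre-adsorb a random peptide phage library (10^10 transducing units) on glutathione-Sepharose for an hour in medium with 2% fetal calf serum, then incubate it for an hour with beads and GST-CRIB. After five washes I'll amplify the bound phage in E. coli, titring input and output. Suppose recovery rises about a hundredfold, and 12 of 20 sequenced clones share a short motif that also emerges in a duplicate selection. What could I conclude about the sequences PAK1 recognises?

You could conclude that the motif is reproducibly selected by beads carrying GST-CRIB, but not yet that PAK1 recognises it. It could be a GST-binding motif.

Sticking through the phage coat is an unlikely explanation, because all clones share that coat, so it would not favour one peptide motif twice. Your pre-adsorption also depletes bead binders. However, that step contains no GST, so the phage first meet the tag during selection. GST is about 26 kDa, considerably larger than the CRIB domain, and offers plenty of surface for peptides. Its binders would survive washing and amplify each round, giving the same hundredfold rise and shared motif. The duplicate contains the same tag, so it cannot distinguish the two.

Add GST-loaded beads to the pre-adsorption, then test individual motif clones against equimolar GST and GST-CRIB, alongside an unrelated phage. Binding only to GST-CRIB, ideally confirmed with untagged or differently tagged CRIB, would support a sequence preference of this domain. Similar binding to both would point to the tag.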